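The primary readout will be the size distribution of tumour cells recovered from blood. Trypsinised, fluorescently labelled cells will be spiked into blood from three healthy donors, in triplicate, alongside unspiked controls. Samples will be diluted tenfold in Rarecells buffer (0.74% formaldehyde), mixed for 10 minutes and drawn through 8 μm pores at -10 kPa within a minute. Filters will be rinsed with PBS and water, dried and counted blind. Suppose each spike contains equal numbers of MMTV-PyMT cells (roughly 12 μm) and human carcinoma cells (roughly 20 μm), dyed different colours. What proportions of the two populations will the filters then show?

Your ratio will depend on whether either population is preferentially lost, and the obvious candidate is the smaller MMTV-PyMT cells passing through the pores. A live 12 μm cell can squeeze through an 8 μm opening under suction. Yours, however, will have spent ten minutes in formaldehyde, which begins crosslinking and stiffening them, and they face only a brief filtration at modest pressure. A typical cell is one and a half times the pore diameter, with a relatively large nucleus that also resists deformation. Most leukocytes pass because they are smaller or have more accommodating nuclei.

The cells at real risk are those in the lower tail, around 8 to 9 μm. If the diameter has a standard deviation of roughly 1.5 to 2 μm, that tail holds only a few percent of the population. Even losing 10% of the mouse cells and none of the human cells would move the ratio only to 47:53. To reach 40:60 you would have to lose a third of them, which is unlikely for intact, fixed cells of this size.

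Rinsing and drying can alter apparent diameters as cells flatten or shrink, so sizes on the filter need not equal sizes in suspension. That could confuse an assignment based on size, but you are identifying the populations by dye colour, so it should not change their counts. Your unspiked controls will show any blood autofluorescence that could be mistaken for either label.

You should see approximately equal proportions, close to 50:50 for all three donors, with high recovery of both populations and at most a slight deficit of MMTV-PyMT cells. The size distribution should contain a smaller and a larger group with about the same number of cells in each.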